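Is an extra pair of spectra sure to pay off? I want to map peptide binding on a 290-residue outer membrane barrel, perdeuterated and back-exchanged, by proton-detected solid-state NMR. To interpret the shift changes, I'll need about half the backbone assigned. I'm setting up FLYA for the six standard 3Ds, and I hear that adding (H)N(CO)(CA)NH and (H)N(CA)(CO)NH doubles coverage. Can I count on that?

It's a reasonable expectation, but it comes from one protein, so it isn't guaranteed. Budget for about a quarter assigned from the six, half with your pair, and little more from additional spectra.

Run FLYA on the six and examine the gaps. Where peaks have several possible neighbors, try your pair first. Where linking peaks are faint or absent, try improving sensitivity first. If you must book before looking, reserve all eight spectra, then verify the assignments and map binding onto those residues.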